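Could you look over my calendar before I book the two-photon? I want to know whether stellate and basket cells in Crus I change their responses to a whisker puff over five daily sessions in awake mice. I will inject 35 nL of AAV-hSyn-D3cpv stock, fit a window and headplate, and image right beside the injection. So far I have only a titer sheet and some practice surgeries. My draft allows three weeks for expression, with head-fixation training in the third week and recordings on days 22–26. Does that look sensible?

Your signal will come from interneurons that make D3cpv very quickly under the synapsin promoter. Near the injection they are bright enough by days 3–4, but their axons later bleb, and they die 2–4 days after that. Expect them to stay usable until about day 6, or about day 12 with mannitol. By day 22, the cells you want may be gone, so build the calendar backward from their deadline.

1. Count injection as day 0 and use the cautious limits, which are day 5 without mannitol and day 10 with it.
2. Calculate latest start = deadline − (sessions − 1) × spacing. Without mannitol you get 5 − 4 × 1 = day 1, before there is a usable signal. With it you get day 6. Book days 5–9, leaving one spare day.
3. Add mannitol to your approved protocol: 15%, 30 mL/kg intraperitoneally, 15 minutes before the virus.
4. Finish handling, rig familiarization and injection habituation before surgery. Allow about three days of recovery, then train head fixation and map cells on days 3–4 if the mouse is well. If you need longer training, fit the headplate in an earlier operation.
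5. First pilot your batch and dose, taking stacks of the same cells every two to three days from day 3. Look for beaded basket axons, swollen somata and missing cells. Reset the deadline to two to three days before the first change.
6. Repeat the stacks at every session and around day 12. Flag recordings made shortly before damage, which could masquerade as adaptation to the puff, and counterbalance any treatments. Damage in previously unimaged fields argues against the laser as the cause.

Moderate brightness and normal resting calcium do not establish health. These timings rest on little evidence, and the mannitol figure assumes a window fitted 24 hours after injection, so let your pilot have the final say.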